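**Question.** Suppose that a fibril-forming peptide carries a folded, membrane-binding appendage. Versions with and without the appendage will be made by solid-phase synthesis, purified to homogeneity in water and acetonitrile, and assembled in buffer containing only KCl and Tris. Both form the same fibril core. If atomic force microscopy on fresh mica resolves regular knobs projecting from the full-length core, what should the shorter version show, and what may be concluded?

**Model answer.** The knobs are being recognized by shape, which can mislead when another substance could form similar objects. Membrane-binding proteins made in bacteria invite this error. Septins, for instance, apparently keep host lipid through extensive purification, in periodic clusters that disappear when certain domains are deleted. Such a loss cannot distinguish a domain from its passenger.

A passenger has to come from somewhere, though. These peptides are chemically synthesized, and meet no cells, membranes or detergent at any stage. The appendage can bind lipid, but has had none to bind.

The shorter version should therefore show the core without knobs. The usual conclusion holds, and the knobs can be assigned to the appendages from the side-by-side images.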